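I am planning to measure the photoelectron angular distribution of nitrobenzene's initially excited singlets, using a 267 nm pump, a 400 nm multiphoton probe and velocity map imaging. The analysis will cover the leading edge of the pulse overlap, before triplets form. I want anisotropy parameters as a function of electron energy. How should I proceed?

Set both polarizations parallel to each other and to the detector face, so the images can be inverted. Locate time zero, subtract the pump-only and probe-only backgrounds, apply an Abel inversion, and fit even Legendre polynomials at each energy, including the higher orders that multiphoton ionization allows.

Transient absorption would be needed before calling an absent later step too fast to see, because this probe misses a picosecond stage in nitrobenzene. Your window closes before triplets appear, however, and imaging follows the singlets well. Go ahead with imaging alone.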